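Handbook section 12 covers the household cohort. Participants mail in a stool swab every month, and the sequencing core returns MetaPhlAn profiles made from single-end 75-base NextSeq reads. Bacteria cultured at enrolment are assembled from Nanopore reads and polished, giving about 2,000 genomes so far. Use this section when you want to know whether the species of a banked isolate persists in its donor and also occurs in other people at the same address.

Establish what MetaPhlAn calls the isolate before looking it up. Its marker genes can point to a different species-level genome bin (SGB) than whole-genome similarity does, sometimes for an entire bin. A permanent resident could then appear absent every month.

1. Run FastANI against SGB centroids, or representatives where centroids are lacking, from the core's database release. This prevents version conflicts, although the two methods can still disagree.

2. Pencil in the best hit exceeding 94% identity and 30% aligned fraction, meaning matched over total query fragments. These working cutoffs allow for slightly broad gut species.

3. Pick all failures and three to five random genomes from every bin. Include excellent matches, because high identity does not guarantee agreement. That sample size is untested, so increase it when in doubt.

4. Simulate single-end 75-base reads at tenfold coverage from each chosen assembly separately, using ART. The reads should resemble the swab data, whichever instrument produced the assembly.

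5. Profile them with the core's exact version, database and options, since each affects the call. Expect one dominant SGB, and investigate several substantial hits as contamination or ambiguous markers.

6. Tabulate the two labels against each other and retain agreements. If all tested members move to the same other SGB, move the whole bin, because that is the row where the swabs will show it. If they split, profile all members and decide singly.

7. Give FastANI failures their MetaPhlAn label, which saves usable isolates. Omit those that neither tool places.

8. Log both labels and your decision so others can trace it. Merge on the printed identifier, since dropping a group suffix breaks the match.

Finally, revisit frequently cultured bins that never appear in swabs. If their own simulated reads go undetected, enter their abundance as unknown, because a zero would tell you nothing.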